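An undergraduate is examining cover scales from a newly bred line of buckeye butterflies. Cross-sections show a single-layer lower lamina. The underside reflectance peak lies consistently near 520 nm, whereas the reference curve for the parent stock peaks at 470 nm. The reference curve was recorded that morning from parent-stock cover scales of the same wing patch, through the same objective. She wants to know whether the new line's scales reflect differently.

Question 1. When might a redward gap appear without any biological difference?

It can appear when the reference is calculated from sectioned thickness with index 1.56. Measured features often fall 40–80 nm redder, although labs disagree and each should check with paired sections and spectra.

Question 2. Does that apply to her reference?

It does not. Both curves were measured on one instrument, and no thickness calculation enters the comparison.

Question 3. What should she report?

She should subtract directly and report a 50 nm redward difference, uncorrected, with its variation among individuals.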